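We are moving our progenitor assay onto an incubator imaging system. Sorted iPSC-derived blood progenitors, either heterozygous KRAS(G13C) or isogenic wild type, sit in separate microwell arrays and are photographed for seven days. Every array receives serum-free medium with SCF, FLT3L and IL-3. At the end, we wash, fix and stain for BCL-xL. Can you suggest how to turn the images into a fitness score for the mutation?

Every array contains IL-3, and that can decide which genotype wins. These mutants tend to produce fewer cells than wild type when it is present, whereas SCF and FLT3L alone favor their survival and cycling. A single score would describe only your chosen medium.

Load matched arrays with SCF plus FLT3L, with your current mixture, and with that mixture plus TPO. Start each with equal numbers of lineage-negative CD34+CD43+ cells. Using a viability dye, count live cells before washing and divide by the starting count. Include microwells whose occupants all died. Your score for each medium is mutant expansion divided by wild-type expansion. Look for it to drop below one when IL-3 is added.

Record deaths throughout the movies, and pulse sister arrays with EdU to see what explains the difference. Leave BCL-xL out of the score. Bright staining in the cells that remain says nothing about how many were lost.

Reports from other labs are inconsistent, so test the reversal on your platform using several differentiations and bead-based flow counts.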